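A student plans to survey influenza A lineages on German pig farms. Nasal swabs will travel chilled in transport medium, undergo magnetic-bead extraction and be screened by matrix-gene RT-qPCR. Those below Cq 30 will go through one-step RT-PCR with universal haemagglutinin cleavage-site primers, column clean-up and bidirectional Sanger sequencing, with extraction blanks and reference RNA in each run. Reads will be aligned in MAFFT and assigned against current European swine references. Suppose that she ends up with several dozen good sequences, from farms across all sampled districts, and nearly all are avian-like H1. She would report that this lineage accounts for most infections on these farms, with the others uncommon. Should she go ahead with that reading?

Avian-like H1 is a plausible leading lineage in German pigs, so the result would not surprise me, but I want to know whether this workflow could have shown anything else. Contamination could produce a run of similar sequences, though clean blanks and differences between farms would argue against it. The cleavage-site fragment is short, but good bidirectional reads should generally separate the main lineages. Coverage of all districts also makes a single local outbreak an unlikely explanation.

A sequence appears, however, only when the haemagglutinin primers bind well enough to amplify it. The matrix screen targets a conserved gene, whereas haemagglutinin varies greatly, and primers called universal need not work equally well on avian-like, human-like and pandemic H1 or on swine H3. A mismatched lineage could pass the screen, then give a weak band or unreadable trace and drop out of the tally. In mixed infections, Sanger sequencing would tend to report whichever template amplified best. The reference RNA shows only that the reaction works for that strain.

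If other lineages were common but amplified poorly, she could therefore still get several dozen good sequences, from every district, nearly all avian-like H1. The missing figure is how many matrix-positive swabs produced no sequence. The Cq cutoff excludes some infections too, but it helps with diagnosis, because failures among samples with ample RNA would point towards primer mismatch.

I would hold the claim until she has made one addition: test the matrix-positive extracts with lineage-specific RT-qPCR suited to European swine viruses, covering the unsequenced samples and a subset of the sequenced ones, and report the results against all positives. If few went untyped and little else turns up, her reading stands. Until then, she can say only that avian-like H1 dominated the sequences recovered. I am fairly confident that undercounting other lineages is a real risk, though I can't tell its size from these facts.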